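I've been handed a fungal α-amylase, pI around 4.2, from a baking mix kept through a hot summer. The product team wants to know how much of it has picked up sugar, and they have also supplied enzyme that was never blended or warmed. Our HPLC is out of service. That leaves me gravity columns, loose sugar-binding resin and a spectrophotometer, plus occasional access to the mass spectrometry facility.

An acidic protein can stick to boronate resin without carrying any sugar, and salt can make it stick more. That is a matter of protein and surface, so collecting tubes by hand won't spare me. If I reach for the familiar 250 mM ammonium acetate with magnesium, I may blame the summer for something my buffer did.

I'll begin by putting both samples through size exclusion, since free sugars would compete for the resin and other ingredients could absorb at 280 nm.

My first buffer will be 7.71 g/L ammonium acetate, which is 100 mM, taken to pH 8.6 with sodium hydroxide. Nothing else goes in. I'll equilibrate identical beds, apply equal amounts of protein well below capacity, and collect the flow-through and washes until absorbance settles. Then I'll elute with that buffer plus 72.9 g/L sorbitol, or 400 mM. Skimping could leave enzyme on the beads and make my answer too low, so I'll follow with stronger sorbitol to see whether anything remains. Between uses, I'll clean with 100 mM acetic acid, if this resin permits, and re-equilibrate.

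Most of my effort belongs in the salt series. I'll try 50, 100, 150 and 250 mM with both samples in replicate. I want the unwarmed enzyme to bind as little as possible without the replicates scattering. The 100 mM figure comes from one enzyme on an HPLC packing, so my optimum could differ.

My tubes will hold different volumes, so I'll multiply each blank-corrected absorbance by its volume. Apparent glycation is then the eluate total divided by the total for eluate, flow-through and washes. I'll give the team that number for both samples.

Before that, both pools go for intact mass. Lots of +162 Da enzyme in the unbound pool would be my only reason to add salt back. Sugar-free, heat-altered enzyme in the eluate would mean an overestimate that subtracting the control can't repair. If they also want activity, I'll bring the pH down with acetic acid as I collect.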